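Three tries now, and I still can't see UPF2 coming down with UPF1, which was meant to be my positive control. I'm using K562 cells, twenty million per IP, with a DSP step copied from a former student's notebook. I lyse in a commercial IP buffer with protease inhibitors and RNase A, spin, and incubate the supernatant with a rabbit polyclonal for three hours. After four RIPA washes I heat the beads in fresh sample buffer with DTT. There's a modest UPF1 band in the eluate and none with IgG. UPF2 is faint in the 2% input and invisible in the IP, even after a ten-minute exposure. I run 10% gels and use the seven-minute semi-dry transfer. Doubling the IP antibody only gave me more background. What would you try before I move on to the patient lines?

I'd fix the blot first. UPF2 runs near 170 kDa, and the faint input suggests it transfers poorly from a 10% gel in seven minutes. Run an input dilution series on a 6 or 7% gel and wet-transfer overnight at 30 V in the cold, with 10% methanol. Stain the gel afterwards, and if transfer is good but UPF2 stays faint, change the detection antibody.

If only the IP stays blank, RIPA may be stripping poorly crosslinked UPF2. Use fresh DSP for 30 minutes on PBS-washed cells, quench with Tris, and compare RIPA with 0.1% NP-40, 150 mM NaCl washes.

Blot the pellet and unbound fraction too, alongside a no-DSP sample, since the usual 1 mM may make large RNA-protein complexes insoluble. If DSP sends either protein into the pellet, try around 10 µM, titrating over 0.5 to 100 µM. Sonicate if UPF1 pellets regardless, or change the IP antibody if it remains unbound.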